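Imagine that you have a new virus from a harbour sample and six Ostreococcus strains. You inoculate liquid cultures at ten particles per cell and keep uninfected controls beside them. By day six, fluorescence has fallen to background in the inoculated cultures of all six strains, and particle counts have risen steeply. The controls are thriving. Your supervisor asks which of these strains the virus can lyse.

When would we hesitate to answer from liquid cultures? We would hesitate when a strain stayed green. Less susceptible hosts can look untouched in a flask and still clear in soft agarose, so a liquid screen can leave real hosts off the list. Such a panel needs testing in both formats.

Now look for a survivor in this panel. There isn't one. Every strain collapsed, which leaves no negative result for a plate to overturn. Even if one of them failed to clear in agarose, its lysis in liquid would still stand.

So read the experiment in the ordinary way. Divide each infected reading by its control, plot the curves, and report that the virus lysed all six strains in liquid at ten particles per cell. The healthy controls show that the growth conditions were adequate, and the rising particle counts support viral replication. State the medium, light and temperature, and keep your claim to the strains you tested. You can give your supervisor that answer today.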